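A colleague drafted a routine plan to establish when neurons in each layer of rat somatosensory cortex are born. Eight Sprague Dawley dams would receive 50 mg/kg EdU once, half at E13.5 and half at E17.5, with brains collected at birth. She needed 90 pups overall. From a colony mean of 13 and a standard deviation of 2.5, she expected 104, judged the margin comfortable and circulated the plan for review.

Her margin depends on injected dams delivering as many pups as untreated ones. At 50 mg/kg they may not, because EdU's toxicity unfolds over subsequent cell divisions. The E17.5 group cannot be presumed safe either.

The main revision is to halve the dose to 25 mg/kg, which labels neurons clearly on both days with little effect on litter size.

She should then check that n × m − 1.645 × s × √n reaches 90, using n dams, treated mean m and standard deviation s. Eight dams averaging 13 give about 92, providing roughly 95% assurance. If the original dose cost a quarter of the pups, she would need eleven. That loss is only an illustration, since the true amount is uncertain.

She should begin with one dam per day, compare births with colony records and look for deep labeling from E13.5 and more superficial labeling from E17.5. Weak fluorescence calls for improved detection, while bright labeling with repeatedly small litters favors 10 mg/kg. Even normal births will not establish that the neurons are undamaged.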